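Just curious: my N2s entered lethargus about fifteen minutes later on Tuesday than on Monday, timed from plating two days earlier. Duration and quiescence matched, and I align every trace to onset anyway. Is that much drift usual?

Yes, that's entirely usual. Fifteen minutes in roughly 48 hours is about half a percent, and individual N2s on the same plate commonly enter lethargus an hour or more apart. A temperature difference of just a tenth of a degree could account for it, as could slight differences in food or plating time.

Since duration and quiescence match and you align to onset, carry on as you are. Just keep starting recordings a couple of hours before expected onset, so that the earliest animals still have a baseline.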